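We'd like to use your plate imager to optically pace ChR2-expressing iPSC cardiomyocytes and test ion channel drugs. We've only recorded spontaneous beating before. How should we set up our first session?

I'd use the first session to establish reliable pacing on one plate, with just a few reference drugs. Before booking, confirm that the imager can deliver timed pulses near 470 nm while recording, hold 37°C and acquire at least 50 frames per second for calcium, or several hundred for voltage.

Bring confluent, synchronously beating monolayers, including some wells without ChR2. Use a red-shifted indicator, such as Calbryte 630 for calcium or BeRST 1 for voltage, because Fluo-4 excitation activates ChR2. After loading, allow 20 to 30 minutes to settle in warm, phenol red-free medium, buffered with HEPES if there is no CO2.

Record 30 seconds of spontaneous beating, then try 5 to 10 ms pulses at 1 Hz, or 20 to 30% above the spontaneous rate if that is faster. Increase intensity until every pulse gives one beat, and work at about twice that threshold. If capture is patchy, lengthen the pulse and check expression, especially before blaming a drug.

Record a paced baseline, then add vehicle, dofetilide (1 to 30 nM) or verapamil (0.03 to 1 µM) in triplicate, keeping DMSO at 0.1%. Read again after 20 to 30 minutes. Dofetilide should prolong the signal, while verapamil should shorten action potentials and shrink calcium transients.

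Save the stimulus timestamps and score lost capture separately, since skipped beats distort duration measurements.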